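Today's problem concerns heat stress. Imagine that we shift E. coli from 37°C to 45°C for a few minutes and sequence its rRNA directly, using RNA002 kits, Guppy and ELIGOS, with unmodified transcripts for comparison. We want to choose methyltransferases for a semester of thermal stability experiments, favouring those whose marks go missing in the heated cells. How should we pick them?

Before you pick any enzyme, prove that you can call its site in your unheated cells. Take the heated sample's depth at that position, which must be 20 reads or more. Thin each unheated replicate to match, and run each one against the unmodified transcripts. You need a call every time, and nothing within 10 nucleotides on either side that explains it away. Only then is absence after heating a candidate loss.

Why bother? There is a wild-type E. coli strain in which this pipeline finds m6A2030 in 23S but misses m6A1618, both at 37°C and after brief heat stress. It overlooks the three m5C sites and m4Cm1402 too. Compare your heated sample with a published modification list, and you could spend the semester on five losses that never occurred. Not every lab sees the same pattern, which is why you test your own cells.

Now, if A2030 passes and then vanishes, run SELECT qPCR on both conditions. We put its enzyme, RlmJ, on the shortlist if SELECT confirms the loss, and we choose no enzyme from a site that is blank in both.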